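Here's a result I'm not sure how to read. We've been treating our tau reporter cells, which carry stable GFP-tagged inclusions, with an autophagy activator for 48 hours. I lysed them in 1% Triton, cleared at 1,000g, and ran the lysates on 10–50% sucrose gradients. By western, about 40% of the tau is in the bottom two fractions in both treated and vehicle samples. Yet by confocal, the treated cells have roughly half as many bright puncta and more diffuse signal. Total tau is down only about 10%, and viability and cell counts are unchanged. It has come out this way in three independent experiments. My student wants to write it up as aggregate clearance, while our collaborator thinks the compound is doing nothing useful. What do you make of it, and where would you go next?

My best guess is that the compound turns large inclusions into smaller aggregates, or stops small ones coalescing. Those would look diffuse by confocal but could still reach the bottom of your gradient, where dense oligomers can run with fibrils. The imaging change is reproducible, so something is happening, but with the heavy share unchanged and total tau down only 10%, you can't call it clearance.

There are two other possibilities. Your 1,000g spin may discard the largest inclusions with the nuclei, hiding a real loss, particularly if you measured total tau after clearing. Alternatively, inclusions may be reaching lysosomes, where acid quenches GFP, without being degraded, although that explains the extra diffuse signal less well and mainly applies to live imaging.

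I'd first account for all the tau. Blot equal cell equivalents of whole lysate, the 1,000g pellet, and the supernatant and pellet after extraction in 1% sarkosyl and an hour at 100,000g. Less insoluble tau across both pellets would support your student, provided it hasn't become soluble oligomers. To check, pellet fibrils from the Triton lysate at 100,000g for 30 minutes without sucrose, quantify the loss, and immediately run the supernatant on your gradient. More tau in its heavy fractions after treatment would suggest dense oligomers. Tau in lysates may not separate cleanly, so confirm that the spin clears preformed fibrils and check those fractions by immuno-EM.

Alongside that, rerun the gradients with uncleared, nuclease-treated lysate and a much shorter spin, perhaps a quarter of the time, because the bottom fractions currently pool everything above a certain size. A shift towards the middle with unchanged insoluble tau would support smaller aggregates.

Next, measure seeding by transfecting a dilution series of each lysate, matched for total tau, into biosensor cells. This best addresses your collaborator's doubt, since smaller aggregates can seed more efficiently and fewer puncta could even be a bad outcome.

To tie the effect to autophagy, check LC3-II with and without bafilomycin for the final four hours, and see whether ATG7 knockdown prevents the loss of puncta. Staining fixed cells for tau and LAMP1 would reveal material held in lysosomes. If insoluble tau hasn't moved, try 96 hours before ruling out slow clearance.

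For now, I'd write that treatment reduces visible inclusions without detectably reducing rapidly sedimenting tau.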